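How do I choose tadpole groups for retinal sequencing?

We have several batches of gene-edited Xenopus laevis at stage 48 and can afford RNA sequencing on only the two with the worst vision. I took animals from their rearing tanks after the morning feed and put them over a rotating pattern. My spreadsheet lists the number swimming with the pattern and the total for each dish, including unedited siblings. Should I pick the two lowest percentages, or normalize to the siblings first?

Before choosing, repeat the test after about 24 hours without food. Recently fed tadpoles often stay still, and a still animal has no direction to score. Your spreadsheet contains a product:

Observed following = proportion scorable × proportion of those that follow.

Suppose a batch sees well, so nine in ten swimmers follow, but only a third are scorable. It scores 30% and could win a sequencing slot for being full. Normalizing cannot fix this if activity differs among batches, and excluding idle animals leaves a ranking based on very few.

Here is how to rerun it.

1. End the last meal for every batch, siblings included, 24 hours before its test. Transfer the animals to clean medium so there is nothing left to filter, and omit all feeds, including the one on the test morning.
2. Put three to five tadpoles in a 15 cm dish with no food. Display triangles beneath it, circling near the rim at about 18 degrees per second.
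3. At 15 minutes, record each animal as clockwise, counterclockwise or other, meaning still, crossing the center or colliding.
4. Reverse the pattern, wait another 15 minutes and record again. Average the two fractions that followed.
5. Feed everyone as soon as you finish.

Check the controls before ranking. Most unedited siblings should follow. Blind controls, if you have them, will not score zero, because random circling matches the pattern about half the time. Wherever following is low, count the motionless animals and look for leftover food. Your best sequencing candidates are batches that swim readily but ignore the direction of rotation.

The fasting interval comes from practical experience, and the size of its benefit is unmeasured. Pilot it to check that your edited animals swim and stay healthy, particularly if you rear them warmer than 16°C, since they may get hungry sooner.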